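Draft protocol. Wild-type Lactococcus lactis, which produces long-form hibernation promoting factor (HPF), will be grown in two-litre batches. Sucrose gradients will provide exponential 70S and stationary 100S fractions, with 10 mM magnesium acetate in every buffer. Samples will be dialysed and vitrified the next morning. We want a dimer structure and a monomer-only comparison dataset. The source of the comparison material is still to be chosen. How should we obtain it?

Comments. Subunit dissociation is the familiar concern, but you maintain enough magnesium throughout. Consider instead the interval between sorting the particles and immobilising them. Separation removes a product without necessarily removing the means to make it, and an active mixture keeps changing. In a destructive example, scraped gut lining loses an intact transporter, probably because it has been mixed with digestive proteases.

Here, ribosomes carrying an HPF dimer probably share a fraction with vacant ones and join them after collection. Choosing the convenient 70S peak would then lead you to write off real dimers as background.

That peak can give dimer-rich grids after dialysis, even when it comes from exponential cells. Nobody knows at which step the dimers arise, so hurrying is no assured fix. Amend the draft as follows.

1. Make the comparison sample from a strain lacking HPF or its C-terminal dimerization domain.
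2. Screen both wild-type fractions after dialysis as potential dimer sources.
3. Count dimers (D) and monomers (M) manually in a subset, recording 2D/(2D+M) as the share of ribosomes paired on each grid.
4. Verify a consistent 30S–30S contact, allowing for rotation between partners.
5. Classify both sets of wild-type dimers together with source labels, and combine them if they populate the same classes.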